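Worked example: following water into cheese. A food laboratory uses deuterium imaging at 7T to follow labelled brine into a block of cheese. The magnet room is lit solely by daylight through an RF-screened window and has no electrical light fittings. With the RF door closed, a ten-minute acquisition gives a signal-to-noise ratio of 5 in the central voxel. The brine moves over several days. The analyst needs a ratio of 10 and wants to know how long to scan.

Electric lighting can add deuterium-frequency noise even when switched off, probably because its drivers remain energised. Where such lighting exists, noise must be judged against a reference taken with its breaker off, since lit and dark scans may share the interference. This room has only daylight, so there is no driver to emit and no lighting circuit to isolate. The ordinary calculation therefore applies. Signal-to-noise ratio grows with the square root of averaging time, giving 10 × (10/5)² = 40 minutes. The analyst should scan for that long with the other settings unchanged.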